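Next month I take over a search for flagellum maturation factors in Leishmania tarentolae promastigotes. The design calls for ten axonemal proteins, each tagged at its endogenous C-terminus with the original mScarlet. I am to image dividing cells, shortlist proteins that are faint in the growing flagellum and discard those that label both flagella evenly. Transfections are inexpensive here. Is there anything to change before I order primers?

The original mScarlet stands out, because it matures slowly. In procyclic Trypanosoma brucei it can leave an early protein invisible in most very young flagella, and I should expect similar false hits here. Putting it on both ends would not expose that mistake.

The discard rule worries me too. C-terminal tagging disrupts the old-flagellum enrichment of two ponticulus proteins in procyclic T. brucei, so that rule could reject just what I am seeking. The Leishmania mexicana ortholog of one keeps its preference with a C-terminal tag, and my proteins may also be fine, but checking costs little.

I need separate lines for each terminus, with the native 3′ untranslated region retained in the N-terminal ones. After subtracting background, I will divide new-flagellum signal per micrometre by the old flagellum's and plot this against new flagellum length. Low ratios in both lines earn a place on the shortlist, while conflicts go to antibody staining of untagged cells. I will order primers for both ends and switch everything to mScarlet-I.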